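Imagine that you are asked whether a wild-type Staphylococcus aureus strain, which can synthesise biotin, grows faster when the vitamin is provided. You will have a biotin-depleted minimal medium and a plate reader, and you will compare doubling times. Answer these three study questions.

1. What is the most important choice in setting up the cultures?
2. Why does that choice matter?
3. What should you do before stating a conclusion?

1. Incubate at 30°C, and compare no biotin with 4 nM.
2. The obvious choice, 37°C, can mask a gain. Strain JE2 in biotin-depleted Tris minimal succinate medium doubles in about a third less time with biotin at 30°C, yet is not detectably faster with it at 37°C. For other strains or media, 30°C is a starting point.
3. Check your own system, since not all labs obtain the same result. Run both doses in triplicate at both temperatures from one washed, dilute inoculum, and base your conclusion on both comparisons.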